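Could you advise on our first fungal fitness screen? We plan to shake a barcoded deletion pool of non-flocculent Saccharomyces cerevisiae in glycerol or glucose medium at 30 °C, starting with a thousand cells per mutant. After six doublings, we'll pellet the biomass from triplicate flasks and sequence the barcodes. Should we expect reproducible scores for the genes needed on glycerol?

An inoculation bottleneck is unlikely with that many cells per mutant.

Whenever bulk growth stands in for fitness, I ask whether progeny separate and circulate, because otherwise early luck may govern the harvest. In the mould Trichoderma atroviride, hyphae stay connected and fuse, which is probably why liquid replicates agree so poorly and new spores from agar are the better sample.

Your organism, though, buds off individual cells, and your strain doesn't clump. Shaking remixes the population every generation, and liquid competition is well established for such yeast. Expect reproducible depletion of respiration-defective mutants on glycerol. Run the flasks, pellet the cells, and score glycerol against glucose as you intended.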